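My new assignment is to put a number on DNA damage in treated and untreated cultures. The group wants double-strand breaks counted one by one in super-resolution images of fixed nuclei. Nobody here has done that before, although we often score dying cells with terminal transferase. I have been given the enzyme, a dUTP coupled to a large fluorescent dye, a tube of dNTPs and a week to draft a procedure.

My first instinct is to copy our hour-long stain and keep its generous dNTP spacers for bright tails. But brightness only describes the spots I can see. My error will come from ends that never get a fluorophore. The enzyme is thought to handle bulky nucleotides sluggishly, so spacers could make up whole tails, and stopping early gives the dye fewer chances.

That means dye must dominate and the reaction must run overnight. After pre-extracting, fixing and washing, I'll apply 100 µL of buffer per coverslip with 50 µM dye-dUTP, 10 µM combined dNTPs and around 4 µL of kit enzyme. It gets 12 hours at 37 °C in a damp, dark chamber, then three PBS washes and a 30-minute block.

I should treat those numbers as provisional, since the evidence is qualitative and dyes differ. Matched damaged samples at several times and dNTP levels will show where counts above background flatten, provided the enzyme-free blank stays low. Other 3′ ends can also react, so I'll verify that deliberate breakage increases Ku overlap relative to shuffled cluster positions.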